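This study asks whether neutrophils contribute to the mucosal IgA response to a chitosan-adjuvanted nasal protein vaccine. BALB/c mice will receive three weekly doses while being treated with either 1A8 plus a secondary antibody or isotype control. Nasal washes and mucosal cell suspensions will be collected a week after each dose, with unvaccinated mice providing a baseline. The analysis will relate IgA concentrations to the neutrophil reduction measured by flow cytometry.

Depletion will be estimated separately for Siglec-F+ and Siglec-F− neutrophils at every collection. Sustained antibody treatment can lower the positive subset more dependably, so a combined figure would not reveal which cells were missing while IgA developed.

Neutrophils will be defined as live, single CD11b+ leukocytes that stain for intracellular Ly6G and escape labelling by anti-CD45 injected intravenously just before euthanasia. Intracellular staining avoids masking by 1A8. A fluorescence-minus-one sample will fix the Siglec-F cutoff, and no exclusion channel will contain Siglec-F or CD11c.

Percent reduction will equal 100 × (1 − T/C), where T and C are the subset's mean absolute counts in treated and vaccinated isotype mice on that day. Tables will give counts, frequencies, totals and confidence intervals, and acceptance criteria will apply per subset.

A change in IgA will implicate a depleted subset without proving that it acts alone. Unchanged IgA will leave the role of any persisting subset unresolved.

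Because evidence for unequal depletion is sparse and mixed, we will compare the two estimates to establish whether it occurs after vaccination.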